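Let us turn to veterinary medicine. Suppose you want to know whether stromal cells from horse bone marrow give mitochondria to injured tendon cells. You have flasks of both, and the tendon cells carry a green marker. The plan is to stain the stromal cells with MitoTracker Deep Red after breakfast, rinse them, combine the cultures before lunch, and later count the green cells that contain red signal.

Move that staining to the previous day. Rinsing clears dye outside the donors, but they keep releasing more from within. The tendon cells' own mitochondria absorb it, and you count transfer that never happened. An hour's rest will not reliably prevent this. So stain, rinse with PBS, wash five times with medium, and leave the donors attached in dye-free medium at least overnight, preferably for 24 hours. Wash twice more at harvest. That interval rests on few cell types, so check that filtered medium conditioned by your rested donors leaves tendon cells unstained.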